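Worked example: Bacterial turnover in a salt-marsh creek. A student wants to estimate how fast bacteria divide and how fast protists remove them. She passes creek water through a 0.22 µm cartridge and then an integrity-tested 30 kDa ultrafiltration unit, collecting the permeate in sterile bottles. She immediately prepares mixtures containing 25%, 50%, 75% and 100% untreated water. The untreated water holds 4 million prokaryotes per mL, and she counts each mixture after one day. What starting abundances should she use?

The answer depends on whether the diluent supplies cells. Coastal water filtered only at 0.22 µm commonly keeps about a tenth of its prokaryotes, a small-celled and taxonomically skewed subset that must be included in starting estimates. Here the water also crossed an intact 30 kDa membrane, whose pores are far smaller than any cell. Simple proportional dilution is therefore correct, giving 1, 2, 3 and 4 million cells per mL. The student calculates net growth as ln(Nₜ/N₀)/t and regresses it on the untreated fraction as usual, with no carryover term.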